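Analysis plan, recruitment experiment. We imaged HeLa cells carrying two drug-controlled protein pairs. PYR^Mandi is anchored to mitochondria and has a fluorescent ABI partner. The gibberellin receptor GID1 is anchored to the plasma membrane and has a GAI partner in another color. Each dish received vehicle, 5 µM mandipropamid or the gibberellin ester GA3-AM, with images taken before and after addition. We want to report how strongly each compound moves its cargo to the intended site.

Most people would first compare each cargo's colocalization with its anchor before and after treatment, and credit the change to the matching compound. That is the right analysis here.

It can mislead when one receptor was engineered from the other. In cells containing both PYL and PYR^Mandi, for instance, micromolar ABA-AM sends some ABI to PYR^Mandi, probably because the altered pocket retains some affinity for abscisic acid. That combination needs a downward titration of ABA-AM. Our second system uses gibberellin, however, and no dish receives abscisic acid. The gibberellin and mandipropamid systems are orthogonal, so we will analyze the existing doses as planned.

1. We will outline each cell and subtract background from each channel.
2. We will calculate Pearson's coefficient between each cargo and its anchor at both time points.
3. We will subtract the starting coefficient from the final one and compare that change with vehicle.
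4. We will average cells within each independent experiment, then report the mean and uncertainty across experiments.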